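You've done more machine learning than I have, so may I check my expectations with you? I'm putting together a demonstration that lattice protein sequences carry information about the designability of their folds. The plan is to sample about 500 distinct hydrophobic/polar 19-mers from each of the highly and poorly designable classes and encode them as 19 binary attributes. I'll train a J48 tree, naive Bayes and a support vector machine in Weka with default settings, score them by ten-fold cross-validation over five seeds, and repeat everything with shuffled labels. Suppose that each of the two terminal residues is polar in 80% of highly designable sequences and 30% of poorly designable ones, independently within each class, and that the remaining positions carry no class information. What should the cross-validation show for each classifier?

The stated probabilities set the ceiling. Both ends are polar in 64% of highly designable sequences and 9% of poorly designable ones. Exactly one end is polar in 32% and 42%, and neither is polar in 4% and 49%. The best rule therefore calls a sequence highly designable only when both ends are polar, giving 64% sensitivity, 91% specificity and 77.5% accuracy. Using one end alone gives 75%.

The main concern is whether default settings suit these data. They were designed for modest tables of independent examples, with comparably scaled attributes and reasonably balanced classes, and this set has those properties. Naive Bayes additionally assumes independence within classes, which holds for the informative positions. Weka's default support vector machine is linear, and the best rule is linear too. Its loss function scores the one-end and two-end rules almost equally, so it may settle on either, but that costs at most about 2.5 points. Tuning could not lift any classifier above the ceiling.

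The 17 uninformative positions could also invite overfitting. With 900 training sequences per fold, their estimated effects will be small beside a 50-point difference at each terminus. J48 is the most exposed, because default pruning can leave some spurious branches, but that should cost a few points at most.

Cross-validation should therefore show about 76–78% for naive Bayes, 75–78% for the support vector machine and 73–77% for J48, with shuffled labels near 50%, mostly within three points. The particular sample can shift the real-label scores together by roughly one to three points, so a result slightly above 77.5% is unremarkable. The five seeds will agree more closely than that because they reuse the same sequences. The demonstration should work as planned.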